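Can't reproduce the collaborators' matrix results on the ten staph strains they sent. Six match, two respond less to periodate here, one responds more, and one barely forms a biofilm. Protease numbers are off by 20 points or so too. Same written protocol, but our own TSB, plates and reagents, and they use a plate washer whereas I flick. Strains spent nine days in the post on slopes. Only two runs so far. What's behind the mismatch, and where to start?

My best bet is the TSB and the washing. Medium brand and glucose content can shift staphylococci between polysaccharide and protein matrices, while flicking and machine washing leave different amounts of loose biofilm behind. Plate surface and reagent activity come next. Six matches out of ten is a reasonable start, and 20 points could partly be ordinary variation after only two runs.

First, swap raw readings with your collaborators, including blanks, untreated wells and their spread between runs. If untreated biomass differs, look at medium, plates and washing. If it agrees but removal differs, check the reagents first, especially if the protease results all shift one way. Make periodate fresh and keep it dark, and match the protease by activity and buffer. Also confirm the exact plate type and whether the stated glucose includes the 0.25% already in standard TSB.

Then ask for some of their TSB powder, plates and protease. Run the four discrepant strains and two matching ones in both media on both plate types, with four wells per condition, on three separate days. Wash by gentle pipetting, three times with 200 µl PBS, and add a duplicate plate that you flick. Compare the two proteases using their medium and plates. Whichever change brings your numbers towards theirs is the one to standardise.

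The strain that barely forms a biofilm is the one where I'd suspect the journey, since storage on slopes can favour biofilm-negative variants. Streak your earliest stock, check purity and identity, and test six to ten colonies separately. A mix of strong and weak formers points to variants, and if all are weak in their medium too, request a fresh culture. Freeze everything in 15 to 20% glycerol now to avoid further passage.

If differences persist, send your cultures back for them to test beside their originals, which separates a strain change from a laboratory effect. Agree beforehand to judge success by matrix category and ranking, since exact percentages rarely transfer. Periodate can leave PNAG-dependent S. epidermidis biofilms intact, though not in every lab, so check poor responders with dispersin B, which specifically cleaves PNAG, before calling them non-polysaccharide.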